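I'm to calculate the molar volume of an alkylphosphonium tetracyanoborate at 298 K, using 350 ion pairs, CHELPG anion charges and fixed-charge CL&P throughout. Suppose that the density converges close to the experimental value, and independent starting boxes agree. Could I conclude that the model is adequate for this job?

Some of these charges belong to enclosed atoms, yet are fitted from outside. Such a fit can leave errors that only become serious when something in the model responds to the local fields and magnifies them.

That probably explains why CHELPG tetracyanoborate aggregates in Drude-polarizable CL&Pol, slowing diffusion roughly four- to sevenfold. But that failure needs induced dipoles, and my calculation has none at any stage. I would also be checking the very model and property that I intend to use.

So yes, I'll keep CHELPG and report the molar volume with its uncertainty. The conclusion covers CL&P alone. Switching to dipole-corrected Hirshfeld (ADCH) charges, with only cation–anion Lennard-Jones scaling, belongs to a polarizable conversion, and this job needs neither.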